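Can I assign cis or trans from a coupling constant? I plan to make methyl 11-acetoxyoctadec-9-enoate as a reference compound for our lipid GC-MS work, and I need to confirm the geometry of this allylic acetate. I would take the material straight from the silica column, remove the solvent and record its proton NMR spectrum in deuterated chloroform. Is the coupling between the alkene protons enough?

Yes. The known trouble with compounds like yours comes from derivatisation. Over several days in dimethyl disulfide and iodine, some trans allylic fatty acetates turn mostly into two thioethers that no longer mark the original double bond. Your material goes directly from column to NMR tube, so you are observing the intact alkene.

Find the alkene proton nearest the acetoxy group, usually a doublet of doublets, and measure its coupling to the other alkene proton. Assign trans if it is about 15 Hz and cis if it is about 11 Hz.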